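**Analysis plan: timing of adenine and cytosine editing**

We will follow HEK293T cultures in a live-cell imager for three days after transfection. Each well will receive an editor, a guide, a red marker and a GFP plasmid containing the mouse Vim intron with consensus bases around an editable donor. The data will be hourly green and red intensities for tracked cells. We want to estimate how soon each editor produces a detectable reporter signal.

**Construct.** Onset will be measured with both donor bases mutated. This plasmid fluoresces in HEK293T cells after any single donor substitution, so a one-base sensor would confuse ordinary expression with editing. Adenine editing will restore the first base and cytosine editing the second, each leaving a tolerated single mutant.

**Qualification.** We will image the double mutant and both cloned products without editor, beside parent and marker-only wells. Darkness is not established for all double mutants, so ours must remain at background throughout. Both products must be clearly detectable on this instrument. Cloned bystander variants will show whether nearby exon edits extinguish the signal.

**Outcome.** Onset is the first frame in which a red cell exceeds the green threshold set from time-matched, no-editor double-mutant wells. We will not assume that the products match each other or the parent in brightness, and will report their control curves beside the editor curves.

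**Scope.** Conclusions will cover this plasmid, since broad tolerance is unsettled for other introns and single-copy reporters. Only runs with a dark unedited sensor and bright product controls will enter the analysis.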